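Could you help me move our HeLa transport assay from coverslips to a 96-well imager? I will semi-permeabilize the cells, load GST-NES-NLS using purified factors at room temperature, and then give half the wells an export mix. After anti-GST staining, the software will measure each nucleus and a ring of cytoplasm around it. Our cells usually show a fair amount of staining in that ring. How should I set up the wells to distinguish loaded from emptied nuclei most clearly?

Put 0.01% Triton X-100 in both the loading mix and the export mix. Cytoplasmic background falls directly in your measuring ring, and changing the exposure scales it along with the nuclear signal. Trace Triton lowers that background, though some may remain, and nuclei still take up cargo and exclude antibodies.

Use the first plate to confirm this. Load 1 µM cargo for 60 minutes at room temperature in wells with no blocker, 1% BSA (10 mg/mL) or Triton. Record ring and nuclear intensities separately, since you want the first to fall while the second holds. By eye, Triton does slightly better than BSA.

Reserve some wells for integrity checks at the end of the whole incubation. Stain for PARP with no detergent in the staining steps. Nuclei should be dark after 0.01% Triton and bright after a 0.25% control. In unfixed wells, check that a cargo-sized dextran stays out too. If it gets in only with Triton, reduce the dose or use BSA. Otherwise, make 0.01% Triton standard across the plate.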